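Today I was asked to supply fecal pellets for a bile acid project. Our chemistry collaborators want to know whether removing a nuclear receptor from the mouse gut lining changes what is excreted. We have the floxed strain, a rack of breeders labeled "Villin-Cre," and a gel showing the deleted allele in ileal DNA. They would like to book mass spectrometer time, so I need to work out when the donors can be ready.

A pellet reflects the whole intestine, so I need to establish complete deletion before I promise a date. If some crypts keep the receptor, their descendants might handle enough bile acid to make the profile look normal. Our gel would show a deletion band either way.

First I will trace the stock number, because "Villin-Cre" covers lines that behave differently. With Lsd1, the constitutive Robine driver leaves normal patches and outwardly well mice, whereas JAX 021504 removes the protein throughout and the mice grow poorly and get diarrhea. Masking is only the likely explanation, other labs' results vary, and my allele is different. I have to look for myself.

From several pilot knockouts, I will roll the duodenum, jejunum, ileum and colon and stain for the receptor. Stroma will be my positive control if it expresses the protein, and otherwise I will use Cre-negative tissue. I will divide positive crypts by total crypts scored, keeping segments and animals separate.

With no established safe cutoff, only values near zero justify breeding donors. Recurring patches mean a new driver. I will repeat the count on the donors after the final collection.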